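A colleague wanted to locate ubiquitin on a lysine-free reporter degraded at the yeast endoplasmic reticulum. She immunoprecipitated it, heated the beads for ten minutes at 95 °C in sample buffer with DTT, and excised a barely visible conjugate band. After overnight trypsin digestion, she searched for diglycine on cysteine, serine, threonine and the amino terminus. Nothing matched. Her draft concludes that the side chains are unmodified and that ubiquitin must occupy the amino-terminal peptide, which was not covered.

The conclusion does not follow, because this preparation could have erased the sites. DTT cleaves thioesters, while boiling and a night at pH 8 can each release ester-linked ubiquitin. Without thiols, plentiful conjugates can keep enough of either linkage for identification, but her faint band leaves little to spare.

She should repeat the elution in SDS at room temperature without DTT. She should also avoid iodoacetamide, which can imitate the 114.0429 Da remnant.

To learn what her handling preserves, she should incubate an E2 and its active-site serine mutant separately with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Both conjugates then accompany the reporter through the gel and digest. Each should give a localised active-site diglycine that is missing from reactions lacking ATP. Otherwise, the preparation needs troubleshooting.

If only the reporter stays blank, she could try Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C. The benefit for diglycine is untested, so she should compare digests on the standards. Even successful standards cannot exclude a scarce site.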